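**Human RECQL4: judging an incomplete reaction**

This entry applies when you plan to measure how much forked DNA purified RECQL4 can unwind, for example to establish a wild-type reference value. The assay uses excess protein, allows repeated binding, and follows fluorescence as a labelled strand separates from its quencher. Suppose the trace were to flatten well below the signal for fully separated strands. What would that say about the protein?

The usual response is to keep preloading enzyme on DNA while adding more protein or a strand to block reannealing. That leaves the order of addition untested. Hrq1, the yeast counterpart of RECQL4, reaches roughly double the plateau on short forks when preincubated with ATP and started with DNA. The same has yet to be demonstrated for RECQL4, so test it before judging your protein.

**Check:** Set up two reactions from one aliquot. Preincubate one with ATP and MgCl2 and start it with fork. Preincubate the other with fork and MgCl2 and start it with ATP. Match the time, temperature and final composition. The Hrq1 conditions offer a starting point: 5 min at 37 °C, with final levels of 100 nM enzyme, 2 mM ATP, 10 mM MgCl2 and 2 nM fork.

**Action:** If the ATP-first trace ends level with or below the other, continue preloading and turn to reannealing, inactive enzyme or ATP running out. If it ends higher, take your reference yield from that order and state the order with the value.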